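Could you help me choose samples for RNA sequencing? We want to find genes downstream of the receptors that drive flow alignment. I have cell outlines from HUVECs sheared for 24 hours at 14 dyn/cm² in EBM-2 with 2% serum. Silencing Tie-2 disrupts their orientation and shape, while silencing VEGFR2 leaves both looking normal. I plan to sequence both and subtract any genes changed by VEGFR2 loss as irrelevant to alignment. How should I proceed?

That subtraction could discard the genes you want, because it treats VEGFR2 as irrelevant on the strength of one medium. HUVECs need it for normal alignment and elongation in M199, even without growth supplements. In your EBM-2 mixture they manage without it, although flow still phosphorylates the receptor.

Before paying for libraries, split cells from each donor between M199 and EBM-2, both containing 2% serum. Include nontargeting, VEGFR2 and Tie-2 siRNAs, expecting Tie-2 loss to impair the response in either base. Change media four hours ahead, then run every channel at 15 dyn/cm² for 24 hours.

Measure over 500 VE-cadherin outlines from five or more fields per channel. Summarize the fitted major-to-minor axis ratio and the separate parallel and perpendicular fractions by channel, then test the interaction between medium and knockdown. This check matters because the medium effect has had little replication and remains unexplained.

If it holds, sequence controls and knockdowns in both media. Drop the subtraction, and treat genes that respond to VEGFR2 loss more strongly in M199 as candidates for functional testing.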